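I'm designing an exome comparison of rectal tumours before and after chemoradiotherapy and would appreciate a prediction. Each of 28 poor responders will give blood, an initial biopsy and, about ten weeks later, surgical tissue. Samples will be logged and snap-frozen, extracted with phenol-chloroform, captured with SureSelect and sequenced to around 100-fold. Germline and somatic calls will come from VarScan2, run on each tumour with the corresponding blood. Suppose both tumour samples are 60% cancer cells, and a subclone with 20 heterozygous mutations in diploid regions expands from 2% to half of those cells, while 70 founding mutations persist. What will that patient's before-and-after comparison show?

Let's follow a subclone cell. It survives treatment, multiplies, then loses its blood supply during surgery and waits to be frozen. That wait changes its transcripts, but hardly its DNA sequence. Radiation also leaves mutations, though these stay invisible unless one cell's descendants expand substantially.

Now we follow its DNA into the library, where normal DNA dilutes it. A heterozygous diploid founder appears in 0.6 × 0.5, or 30%, of reads. Our subclone's mutations start at 0.6% and finish at 15%, so we expect zero or one read before treatment and roughly 15, give or take four, afterwards.

Could the caller lose them? A 10% frequency cutoff keeps about 19 of 20 at this depth, whereas 20% discards most. We should therefore set VarScan2's threshold explicitly, at around 5%, and check downstream filters.

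We should see about 70 shared mutations near 30%, plus close to 20 called only after treatment, clustered near 15%. Those will look newly acquired although they were already present below detection. To demonstrate that they predated therapy, we would need deep, error-corrected sequencing of those sites in the biopsy.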